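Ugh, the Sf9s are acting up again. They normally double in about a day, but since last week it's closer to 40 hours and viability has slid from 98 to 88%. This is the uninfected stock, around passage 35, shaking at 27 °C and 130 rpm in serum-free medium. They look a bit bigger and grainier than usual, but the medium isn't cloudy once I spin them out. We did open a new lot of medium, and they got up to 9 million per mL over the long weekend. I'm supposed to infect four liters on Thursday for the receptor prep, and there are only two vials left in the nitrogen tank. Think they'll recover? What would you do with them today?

They'll probably recover in two or three passages, but I'd postpone Thursday's four liters. Reaching 9 million is the likeliest cause, and stressed cells express receptors poorly.

Today, spin some at 100 g for five minutes and reseed at 1 million per mL in fresh medium, in flasks no more than a third full. Set up one in the new lot and one in the old or a borrowed good lot. Record count, viability and diameter daily, and keep them below 4 million.

If both improve, it was overgrowth. If only the old lot works, switch medium. If both keep swelling and dying, suspect stray baculovirus, which also makes cells big and grainy. Confirm by gp64 staining or by putting cleared supernatant on healthy cells, and discard the culture and its medium bottle if positive.

At passage 35 they're due for replacement anyway. Ask a neighboring lab for a healthy culture, which is also your best chance for Thursday. Otherwise, thaw one vial into proven medium, away from virus work, and bank at least ten vials before scaling up. Allow two to three weeks.

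Infect once viability is above 95% and doubling is back to 24 to 30 hours for two passages. Your virus will keep at 4 °C in the dark, and a 50 mL expression test first could save you four liters.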